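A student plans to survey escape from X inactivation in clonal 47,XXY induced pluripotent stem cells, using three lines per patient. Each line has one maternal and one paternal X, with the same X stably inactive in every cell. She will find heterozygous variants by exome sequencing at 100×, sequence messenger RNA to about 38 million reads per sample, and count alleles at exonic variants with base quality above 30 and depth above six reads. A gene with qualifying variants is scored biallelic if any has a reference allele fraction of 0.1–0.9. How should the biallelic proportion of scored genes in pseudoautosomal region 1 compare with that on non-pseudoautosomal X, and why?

Let's stand inside one of these cells. We have an active X, an inactive X and a Y. Pseudoautosomal region 1 largely escapes silencing and is also present on the Y, so we transcribe its genes from three copies. At a heterozygous site, two copies carry one allele and the third carries the other, giving a reference fraction near one third or two thirds. Even with somewhat lower output from the inactive X, we usually stay well inside 0.1–0.9.

Elsewhere on the X, we transcribe most genes only from the active copy. Every neighbour has made the same choice, so pooled RNA remains monoallelic unless the inactive copy supplies at least a tenth of it. Could we lose that state before measurement? Prolonged culture can erode silencing, but these lines are stably inactivated, and a few minutes of harvesting will not undo DNA methylation and repressive chromatin.

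Could thin coverage hide our second allele? At the minimum of seven reads, we miss an allele making up one third of transcripts about 6% of the time. At twenty reads, we almost always see it, and additional variants give further chances. Weak escapees near the 10% threshold will be missed more often, but that mainly lowers the non-pseudoautosomal figure. To erase the contrast, we would have to miss most pseudoautosomal genes, far beyond these sampling losses. Genes without enough reads are simply unscored.

We therefore expect a much higher biallelic proportion in pseudoautosomal region 1: most or nearly all scored genes, against roughly 10–25% on the non-pseudoautosomal X. The first group is expressed from both Xs and the Y, while the second requires escape, which only a minority achieve. A pseudoautosomal biallelic call does not by itself prove escape, because the active X and Y can supply both alleles.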